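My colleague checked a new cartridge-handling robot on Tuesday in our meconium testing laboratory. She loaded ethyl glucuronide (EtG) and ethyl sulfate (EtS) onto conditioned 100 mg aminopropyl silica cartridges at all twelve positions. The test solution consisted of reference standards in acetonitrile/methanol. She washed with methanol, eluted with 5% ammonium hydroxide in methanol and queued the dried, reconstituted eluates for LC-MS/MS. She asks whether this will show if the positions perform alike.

A single elution with ammoniated methanol is the natural choice for these two acids, and it is right for this check.

That eluent causes trouble when the cartridge holds meconium extract, because interferences come off with the analytes. Such samples call for ammonia in acetonitrile to collect EtS, then 1% formic acid in methanol to remove impurities, and finally 3% to collect EtG. Her cartridges received only standards in solvent. There is no matrix to separate, and ammoniated methanol should recover nearly all of both compounds. Extra fractions would only add handling variation.

She should run the queue as planned, alongside an unextracted standard representing full recovery. For each analyte and position, she can calculate recovery as 100 × extracted response/unextracted response. Replicates will show whether any position differs by more than ordinary scatter. If one is consistently low, she should inspect its delivered volume, seal and flow. The eluent should be fresh for each run because ammonia evaporates. Her report should describe the outcome as a check of the robot's uniformity.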